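A fly neurobiologist would naturally assume that long nerve branches are healthy ones. In ageing mutants that fly badly, though, branches often persist or lengthen while losing their synaptic proteins. The usual stain shows only membrane, so measuring length misses the decline.

A malaria researcher might likewise count every mosquito with gut cysts as a future carrier. At high temperatures, many of those infections never arrive in the salivary glands, possibly because cysts are cleared or never rupture. Each observer sees something necessary for success and takes it to be sufficient.

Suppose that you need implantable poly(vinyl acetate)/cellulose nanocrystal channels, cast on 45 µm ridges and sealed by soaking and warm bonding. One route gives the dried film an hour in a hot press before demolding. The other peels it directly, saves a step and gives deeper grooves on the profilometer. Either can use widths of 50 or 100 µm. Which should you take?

The ranking rests on a property measured partway through manufacture, and it can reverse if later steps ask something different of the part. Groove depth is our branch length or cyst count, while an open, sealed channel is the outcome that we need. Choosing by profile would favor directly peeled films, which keep only 25–50% of their depth after sealing. Take the first route, which preserves shape, possibly by densifying the film.

1. Choose 50 µm widths. Implant evidence is thin, but even pressed 100 µm channels collapse.
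2. Press the dry film on its mold between PTFE sheets at 90 °C for one hour. Press the cover on its slab.
3. Cool, demold, soak overnight at 20 °C, and bond at 50 °C for 15 minutes.
4. Section bonded test pieces, and adopt the lowest pressing pressure that keeps them open.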